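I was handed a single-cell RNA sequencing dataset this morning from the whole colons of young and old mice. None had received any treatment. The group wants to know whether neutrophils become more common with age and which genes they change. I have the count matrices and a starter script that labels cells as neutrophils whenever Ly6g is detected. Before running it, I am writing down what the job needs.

These matrices come from whatever survived dissociation, which usually means many epithelial cells and few of the fragile neutrophils. Among the survivors are distal absorptive colonocytes, which normally express Ly6G strongly as both RNA and protein. Proximal epithelium barely does. The script could therefore give me mostly colonocytes, and an apparent age effect might reflect how much distal tissue went into each tube. Raising the cutoff will not help, since colonocytes can carry more Ly6g RNA than neutrophils.

I will annotate epithelium first using Epcam and Krt8. I will then call neutrophils by Csf3r and Cxcr2 in cells lacking those epithelial genes. Cells with both Ly6g and Epcam stay in the epithelial set unless something else marks them as doublets.

Next I will calculate the neutrophil fraction for each mouse, describing it as a share of recovered cells. I expect very few, possibly too few for differential expression.

The pattern is documented mainly in small numbers of female BALB/c mice, so I will plot Ly6g by cluster at both ages. Any increase in neutrophils should be confirmed in sections stained for elastase and EpCAM.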